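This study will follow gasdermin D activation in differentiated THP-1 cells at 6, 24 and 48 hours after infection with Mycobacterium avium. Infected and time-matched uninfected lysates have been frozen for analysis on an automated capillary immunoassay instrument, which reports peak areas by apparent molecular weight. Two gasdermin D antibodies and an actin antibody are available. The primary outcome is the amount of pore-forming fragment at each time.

Every run will include lysate from differentiated THP-1 cells given LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). Only the peak migrating with this reference fragment will be integrated and normalized to actin. Limited blot evidence indicates that mycobacteria can generate two fragments near 30 kDa, only one matching the pore-forming species, so neither a size window nor antibody agreement suffices. Doubtful alignments will be checked by mixing reference and sample. Neighboring peaks will be reported separately as unassigned, and unresolved signals will be reassessed on a long 12% gel.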